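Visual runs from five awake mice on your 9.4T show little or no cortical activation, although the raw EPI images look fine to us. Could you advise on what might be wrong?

My first suspect would be motion and arousal, since awake mouse EPI can look fine frame by frame while fluctuations swamp a response of 1% or less. I haven't seen your time series, though, and failure in all five also makes a shared stimulus or analysis error worth excluding.

The quickest test is to plot trial averages from anatomically placed ROIs in the superior colliculus, lateral geniculate and V1, alongside motion traces and a temporal SNR map.

If the traces are noisy or jump at stimulus onset, work on movement. Censor frames with displacement above roughly 50 to 75 µm and reanalyze the quietest runs. Body and jaw movements shift the field even with the head fixed, and motion regressors can remove real activation when movement follows the stimulus. Restless mice usually need another week or two of gradual habituation with scanner noise.

If all three regions are quiet and flat, check delivery and timing. Confirm that light reaches the eyes in the bore, that the eyes are open and clear, and that onsets account for triggers and dummy scans.

If the subcortical regions respond but V1 doesn't, suspect the stimulus or model. Fast flicker can drive the colliculus while giving weak or negative cortical BOLD, so try 2 to 5 Hz at modest brightness. Mouse responses also peak within about 2 to 3 s, so replace any default human HRF with a faster one or a finite impulse response model. If temporal SNR is poor only over V1, reshim locally and check for coil misplacement or bubbles in the headpost cement.

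For the next session, try your calmest mouse with TR 1 s, TE 12 to 15 ms, and at least 20 blocks of 10 s on and 30 s off, ideally with an eye camera. If that fails, repeat under medetomidine. A response under sedation points to motion or stress, while none sends you back to the setup.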